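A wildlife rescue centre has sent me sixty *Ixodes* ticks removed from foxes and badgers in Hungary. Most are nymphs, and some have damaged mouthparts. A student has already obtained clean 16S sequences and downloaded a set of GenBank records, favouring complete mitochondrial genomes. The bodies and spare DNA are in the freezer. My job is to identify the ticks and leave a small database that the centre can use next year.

The species name on a sequence record is its submitter's claim, and a search never tests that claim. I could get 100% identity to a whole mitogenome and still write down the wrong tick. No cutoff would help, so most of my effort belongs with the references.

I will begin by listing the candidates and their synonyms, including *I. canisuga*, *I. kaiseri*, *I. hexagonus* and *I. ricinus*. For each, I will note whether 16S and COI records exist. Gaps matter because a missing species cannot challenge a false hit. I want several independent sequences apiece, preferably from morphologically identified vouchers, and will sequence keyed adults where those are lacking.

The decisive step comes next. I will cut every reference, mitogenomes included, to our exact amplicon, align them with the queries, and build a bootstrapped maximum-likelihood tree for each marker. Any reference sitting with another species, or far from its own, stays out pending verification. It might be a real lineage, and the tree alone cannot tell me why it is odd. I do not know how common bad records are, so I will inspect them all.

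Using the verified records, I will calculate distances as differing sites divided by compared sites and place cutoffs in the gap between within-species and between-species values.

Then I will compare each tick with all the other records bearing its best hit's name. One perfect match among otherwise distant namesakes makes that record suspect.

I will confirm with morphology and COI, which is also mitochondrial but relies on different records. If host or anatomy contradicts a hit, I will investigate the reference as well as contamination. Agreement earns a species name, while anything else stays provisional with its voucher retained. Possible hybrids or shared mitochondria will need nuclear markers.

Before handing over the database, I will test it on known specimens that I kept out of it.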